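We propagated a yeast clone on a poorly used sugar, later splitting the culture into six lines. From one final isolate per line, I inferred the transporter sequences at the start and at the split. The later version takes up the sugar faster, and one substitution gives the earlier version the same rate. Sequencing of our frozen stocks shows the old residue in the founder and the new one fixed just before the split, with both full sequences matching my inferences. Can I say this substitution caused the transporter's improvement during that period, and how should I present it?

Your frozen stocks settle the timing, because they show directly that the substitution was absent at the start and fixed before the lines separated.

With only six final isolates, I would have hesitated. Lines under the same selection can each acquire the same useful residue, and an ancestor inferred from so few descendants may then be assigned a change it never carried. The mutant would still transport faster, so the assay would not catch the mistake. When timing rests on inference alone, you need much denser sampling of descendants to check it. Here you have read the ancestral sequences themselves, and more isolates would add nothing to the placement.

Proceed with the ordinary attribution. Present the stock sequences as evidence for when the change occurred. Beside them, plot replicate uptake rates for the founder's transporter, the single mutant and the version at the split, measured in the same host strain. You can then state that this substitution arose before the split and accounts for the transporter's faster uptake over that interval.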